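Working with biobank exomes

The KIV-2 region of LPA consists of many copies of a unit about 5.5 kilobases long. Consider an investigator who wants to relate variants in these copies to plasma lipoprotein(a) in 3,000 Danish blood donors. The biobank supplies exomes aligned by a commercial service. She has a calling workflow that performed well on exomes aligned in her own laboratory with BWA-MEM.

Her first task is to rebuild the alignments. Unless the headers document an identical pipeline, she groups every full BAM by read name, recovers paired FASTQ, and repeats whole-genome mapping with her validated BWA version, options, and reference. Only then does she extract KIV-2 reads and realign them to one unit.

Direct extraction would inherit the service's allocation of reads among near-identical kringles. The resulting omissions and contaminants survive realignment and can sharply reduce accuracy. Evidence on this is sparse, so she may process some donors both ways, omitting remapping only if their calls match.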